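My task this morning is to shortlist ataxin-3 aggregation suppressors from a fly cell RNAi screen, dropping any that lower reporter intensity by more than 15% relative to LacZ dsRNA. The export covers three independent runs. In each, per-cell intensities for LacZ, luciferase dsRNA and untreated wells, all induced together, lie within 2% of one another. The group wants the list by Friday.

A ratio to a control hides any loss that the control itself causes. That matters when a supposedly inert dsRNA silences a host gene and dims the reporter, making similarly dim hits look harmless.

Here, LacZ tracks both untreated cells and an unrelated dsRNA across independent runs, far inside our 15% allowance. The baseline is sound, and I need no correction or extra plate. I'll divide each hit's intensity by its plate's LacZ mean, keep those averaging at least 0.85, and send them for routine confirmation with non-overlapping dsRNAs.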